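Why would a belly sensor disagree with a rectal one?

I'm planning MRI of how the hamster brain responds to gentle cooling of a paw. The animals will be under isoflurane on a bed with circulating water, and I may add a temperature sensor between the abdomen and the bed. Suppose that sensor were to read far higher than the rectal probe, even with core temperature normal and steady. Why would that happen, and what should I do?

Best answer: This is documented in isoflurane-anesthetized mice on water-heated MRI cradles. Contact over the pipes can reach 45 °C or more while the back remains near 35 °C. The probable explanation is that the floor must replace the body's net heat loss through one small patch of skin.

Hamsters need their own measurements. Calibrate thin fiber-optic probes in the magnet, then sample several spots directly above the pipes. That reveals hot contact, though neither its cause nor the temperature inside the skin. If any approaches 40 °C, adopt the arrangement that works in mice, a suspended grid in 36 °C chamber air, and verify rectal, back and belly temperatures.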